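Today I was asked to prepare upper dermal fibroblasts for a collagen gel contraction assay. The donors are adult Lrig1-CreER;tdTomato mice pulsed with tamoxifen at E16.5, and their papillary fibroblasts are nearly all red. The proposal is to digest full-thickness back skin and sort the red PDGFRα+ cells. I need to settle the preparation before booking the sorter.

Efficient E16.5 induction of Lrig1-CreER labels cells below the upper dermis. A sparse pulse mostly catches arrector pili and dermal papilla, but ours should also catch numerous sheath cells, reticular fibroblasts and the odd Sca1+ cell in the fat. Digestion would pool them all in my red gate.

I will first section some skin and measure red PDGFRα+ cells over all PDGFRα+ cells in each compartment. Gating out Sca1+ cells should reduce the deep contribution, although sheath cells may remain. Until I verify purity, I will call the preparation "Lrig1-traced".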